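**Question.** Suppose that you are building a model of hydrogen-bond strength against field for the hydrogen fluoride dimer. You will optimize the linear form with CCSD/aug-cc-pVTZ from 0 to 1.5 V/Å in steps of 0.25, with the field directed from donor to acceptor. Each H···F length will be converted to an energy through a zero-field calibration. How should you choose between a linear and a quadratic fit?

**Model answer.** The values to be fitted come from a proxy calibrated under different conditions. Such a calibration holds only while proxy and target respond together. A new influence may alter one and leave the other nearly still, and goodness of fit cannot reveal that this has happened.

Here the new influence is the field, which polarizes the donor bond and draws electron density between the molecules. Binding clearly increases above about 0.5 V/Å, yet H···F stays on a plateau across the planned range. The converted energies would be almost constant, so either function might fit well while wrongly implying that the field does little.

The quantity to fit is the binding energy, D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F), with each monomer optimized and aligned in that same field. Obtain CCSD(T) energies, extrapolating the triple- and quadruple-zeta correlation parts as (64E₄ − 27E₃)/37. Plot the donor H–F red shift alongside as corroboration, but keep it out of the fit, because it follows binding only qualitatively and can suggest strengthening near 0.5 V/Å when there is hardly any. Then fit both functions to D, and keep the quadratic if it removes systematic curvature left in the linear fit's residuals.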